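The detergent Empigen is used to strip loose associations from protein–RNA pulldowns. It supposedly spares only direct or crosslinked contacts, yet the exon junction complex locks around RNA so firmly that even an indirectly bound subunit recovers it.

Similarly, near-boiling water kills nematodes and, for unknown reasons, clears their gut fluorescence, while membrane-anchored fluorescent proteins generally stay bright. In both cases, the thing detected outlasts a treatment that ruins much else.

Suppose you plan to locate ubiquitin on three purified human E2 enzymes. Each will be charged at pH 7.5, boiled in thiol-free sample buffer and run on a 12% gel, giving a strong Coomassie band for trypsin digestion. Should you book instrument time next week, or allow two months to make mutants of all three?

The longer schedule assumes that harsh handling erases the evidence, but detection often needs only a remnant. Boiling and digestion correspond to the detergent and hot water, and the remnant is ubiquitin's diglycine tag on cysteine. Nothing need anchor it: with plenty of conjugate, partial survival is enough. Waiting would postpone a feasible measurement.

Book next week. Abundant cysteine thioesters, like serine esters, can survive this workflow well enough for ordinary LC-MS/MS. Include one known charged E2 and its active-site serine mutant, with no-ATP controls, and search for 114.0429 Da on lysine, cysteine, serine and threonine. Heat and long alkaline digests can still cause losses, so denature any scarce samples in SDS at room temperature.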